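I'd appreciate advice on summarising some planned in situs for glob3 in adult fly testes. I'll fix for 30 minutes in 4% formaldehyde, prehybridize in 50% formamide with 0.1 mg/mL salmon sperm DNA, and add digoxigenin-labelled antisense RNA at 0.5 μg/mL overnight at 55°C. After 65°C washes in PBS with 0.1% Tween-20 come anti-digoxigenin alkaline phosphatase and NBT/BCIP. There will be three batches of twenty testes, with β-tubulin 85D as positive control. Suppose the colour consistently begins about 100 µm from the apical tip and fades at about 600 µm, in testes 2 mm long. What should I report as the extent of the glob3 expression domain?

Whole-mount hybridization in flies was worked out largely on embryos, and it relies on probe and antibody reaching cells evenly. A testis has a muscle and pigment sheath, so I wonder whether the colour could simply map access. That would require the same sharp changes in permeability across three batches, whereas poor penetration usually gives patchiness or staining near tears. The β-tubulin 85D control should also reveal whether reagents reach spermatocytes and the spermatids beyond them.

I also consider background, since large, RNA-rich spermatocytes can retain probe. Formamide hybridization and 65°C washes in PBS provide reasonable stringency, so I have no strong reason to expect background to create the whole band. A sense probe developed alongside would check that cheaply.

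Finally, an embryo offers fairly fixed coordinates, while a testis contains cysts moving along a developmental sequence. An unstained tip followed by colour at 100 µm fits onset in early primary spermatocytes. The distal fade could reflect decay or dilution as cells elongate, so it marks a detection limit and doesn't show where transcription stops. That affects my wording without invalidating the measurement.

I would report detectable glob3 mRNA from about 100 to 600 µm from the apical tip, a domain roughly 500 µm long, spanning 5–30% of testis length. I would describe the distal boundary as gradual and note that the position is consistent mainly with primary spermatocytes, confirming the stages by cell morphology.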